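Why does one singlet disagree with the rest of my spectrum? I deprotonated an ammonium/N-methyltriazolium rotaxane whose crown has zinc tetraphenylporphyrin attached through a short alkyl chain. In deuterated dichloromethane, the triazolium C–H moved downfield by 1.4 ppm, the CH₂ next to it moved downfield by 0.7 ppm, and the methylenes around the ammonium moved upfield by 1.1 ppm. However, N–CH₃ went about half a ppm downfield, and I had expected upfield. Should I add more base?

You have no reason to add more on this evidence. Successful shuttling gives about +1.5, +0.7 and −1.2 ppm for your first three signals, so the ring has moved. With a flexibly attached porphyrin, a methyl change near +0.6 ppm is also what you should expect.

The upfield rule comes from plain crowns, where the methyl starts out exposed and gains shielding when the ring arrives. Yours probably starts out strongly shielded. Electrostatics and π-stacking favor a compact dication, with the porphyrin lying near the empty triazolium, and even a short chain can make the necessary turn. Once base sends the crown there, the fold relaxes. Losing the porphyrin's shielding outweighs gaining the crown's, so the singlet goes downfield.

To check, deprotonate the corresponding rotaxane without the porphyrin in the same solvent and look for the ordinary upfield change. Also inspect protons remote from both stations in your present spectra, since movements of 0.1–0.4 ppm would suggest folding. Describe folding as the likely explanation when you write up, because it rests largely on calculations.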